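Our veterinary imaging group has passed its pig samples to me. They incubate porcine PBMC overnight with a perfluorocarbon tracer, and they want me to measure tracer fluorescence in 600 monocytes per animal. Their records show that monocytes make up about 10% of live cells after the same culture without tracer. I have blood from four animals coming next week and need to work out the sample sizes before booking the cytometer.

Simple division says 6,000 live events, but that assumes the tracer leaves the monocyte share alone. In human PBMC, overnight labeling can leave only about a tenth of the expected CD11b+CD14+ frequency, even with healthy cells and careful scraping from low-attachment flasks. That estimate is tentative in humans, and I cannot assume it holds for pigs.

Next week must therefore be a pilot. I will split each animal's cells into labeled and unlabeled cultures and handle them identically. Borrowing 0.05 purely as a placeholder gives 600 / (0.10 × 0.05) = 120,000 live events. Dividing by viability and by retention through staining and gating will tell me how many cells to stain. Afterward, I will adopt a factor slightly below the worst labeled-to-unlabeled ratio.

I also want absolute monocyte yields, a stained cold EDTA rinse of each flask, and a pig-validated identification that does not depend on CD14. Those should help distinguish stuck cells from hidden ones. If many stay behind, my fluorescence values may not represent them.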